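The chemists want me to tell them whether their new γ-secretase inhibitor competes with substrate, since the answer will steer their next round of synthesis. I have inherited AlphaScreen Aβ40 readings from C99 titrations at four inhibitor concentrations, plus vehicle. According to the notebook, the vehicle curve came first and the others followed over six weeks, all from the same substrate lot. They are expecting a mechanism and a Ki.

Calling the mechanism means deciding whether apparent Km moves with inhibitor, so I first need trustworthy low-substrate points. One lot used over six weeks almost certainly means frozen C99. Such material, especially after a week at −80°C, can keep its plateau while giving ragged or stepped readings lower down. A global fit could attribute that distortion to the compound. I need new curves from substrate that goes straight from purification into the assay.

First, I will set the incubation using a time course, remembering that Aβ40 lags by roughly 10 minutes, and Aβ42, if I measure it, by 30.

On purification day, I will solubilize membranes in newly prepared 1% CHAPSO, dilute them and hold them at 37°C for two to three hours. The moment the C99 is eluted, neutralized and quantified, I will start vehicle and every inhibitor concentration together in 0.25% CHAPSO. Finished samples get read without delay.

C99 competes for the N-terminal antibody, so I will bring it under 5 nM and give the standards the same amount. Where that would take Aβ below its linear window, about 0.25–20 nM, I will use a smaller dilution with correspondingly matched standards.

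Next comes the deciding check. I will serially dilute real reactions, concentrating on low substrate and high inhibitor, where product is scarcest. Back-calculated concentrations must agree within replicate error. Aggregated Aβ linking the beads is the suspected culprit, and synthetic standards would not reveal it. If no range agrees, I purify again, since replication will not fix bias.

Only then will I fit v = Vmax[S]/(Km + [S]) for each product and dose, and compare inhibition models to obtain Ki. I will not read cooperativity into steps unless fresh substrate reproduces them.

The storage warning is one laboratory's qualitative finding, with no known correction factor. I will tell the chemists that the inherited curves alone cannot settle their question.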